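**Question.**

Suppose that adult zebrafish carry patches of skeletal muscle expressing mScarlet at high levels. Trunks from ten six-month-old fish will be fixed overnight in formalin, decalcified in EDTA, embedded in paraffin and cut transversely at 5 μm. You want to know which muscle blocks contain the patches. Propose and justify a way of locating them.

**Model answer.** A plentiful marker must pass through harsh treatment before being read. It is easy to write such a marker off, although detection may need only a small surviving part. Spiders kept for years in 95% ethanol at room temperature can still yield thousands of coding sequences from RNA, probably because drying slows decay and overlapping fragments suffice.

Here, a fibre rich in mScarlet might lose much of its brightness and still stand out. Assuming total loss could mean two days of needless immunostaining, with heat retrieval perhaps removing the remainder.

Strongly expressed mScarlet can stay directly visible in paraffin sections of mouse lung. For decalcified fish that is only grounds for a trial, particularly as laboratories report mixed results across reporters and tissues. I would dewax a known positive in xylene, rehydrate through 95% ethanol, 75% ethanol and water for 3 minutes each, and mount with DAPI, omitting retrieval. Under widefield illumination, true signal should follow fibre outlines and exceed that of a reporter-negative fish at identical settings. I would then immunostain the adjacent section. If the patches match, I would image the series directly, keeping antibodies for faint or blank sections.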